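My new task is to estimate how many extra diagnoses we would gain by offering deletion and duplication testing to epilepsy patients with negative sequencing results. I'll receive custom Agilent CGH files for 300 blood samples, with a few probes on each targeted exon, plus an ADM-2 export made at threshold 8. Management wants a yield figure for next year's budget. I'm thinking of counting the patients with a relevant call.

My numerator depends on what the caller lets through. At 8, many real variants of two to five probes never reach the export, while long, low artifacts can. I could undercount exactly the diagnoses this service would provide.

The known loss relative to threshold 6 is about half of true calls, but I can't simply double my count. That figure belongs to one design and patient group, and it accepts unvalidated database matches as real. It isn't a correction factor for diagnostic yield.

So I need to re-call the files at 6 with Fuzzy Zero disabled. I'll retain intervals with two probes or more and an absolute mean log2 ratio exceeding 0.3. Then I'll require at least a third of the probes (two for three-probe intervals) beyond +0.5 for gains or −0.8 for losses. A trained colleague and I will go through every profile, looking at rejected and uncalled regions too.

False calls will remain, so I'll request qPCR time now and base the budget figure on patients with confirmed, clinically relevant variants.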